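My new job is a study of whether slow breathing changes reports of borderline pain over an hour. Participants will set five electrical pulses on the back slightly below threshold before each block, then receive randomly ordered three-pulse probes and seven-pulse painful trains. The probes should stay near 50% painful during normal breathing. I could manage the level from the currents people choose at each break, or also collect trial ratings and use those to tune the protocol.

The first option is tidy, and a rising current would seem to show habituation being neatly compensated. But it judges the setting only in the circumstances where it was made, with the recipient in charge. People probably feel less from what they administer and expect than from what is sprung on them. Intervening pain may also sensitize them. Repeating a measurement under the same favourable conditions preserves whatever bias they cause.

My breaks are those conditions. I could see a smooth series of subthreshold settings while the probes hurt most of the time, and if the probes worsened, I might decide that breathing loses its benefit with practice.

I'll take the ratings. Self-set currents can overshoot by more than a low target and a cut from five pulses to three take away. Chosen currents can even climb substantially while task ratings go up, possibly in part because of the recalibration itself.

I'll start at −5 on a −50 to +50 scale, with zero as threshold, and pilot the whole hour with normal breathing. For every block I'll plot current, mean rating and proportion painful. Current and ratings rising together will make me suspect overcorrection. If the probes run well above half painful, I'll try −10 or two pulses, both untested, and pilot again, making sure that the long trains remain painful.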